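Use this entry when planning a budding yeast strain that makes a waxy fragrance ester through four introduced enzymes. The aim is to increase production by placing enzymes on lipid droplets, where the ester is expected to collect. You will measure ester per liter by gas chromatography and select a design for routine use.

1. Make the best single fusion your benchmark. Beating the unanchored parent can conceal a loss of over half the attainable yield, as can happen with co-anchored prodeoxyviolacein enzymes in yeast. Experience differs across labs, so check the ester pathway directly.
2. Anchor the enzyme with the most hydrophobic substrate first. This is usually the last enzyme and is your best bet. Try the rest individually, because some benefit and others suffer.
3. Use an Erg1 or Tgl1 hairpin with one arm removed. Preserve the hinge, or anchoring fails.
4. Orient enzymes inward for hydrophobic substrates, which can double yield. Keep those with soluble substrates facing the cytosol, or production may stop.
5. Verify placement by microscopy and orientation by proteinase K digestion of gentle lysates, which should spare inward cargo on a blot.
6. Culture parent, benchmark and combination together in triplicate, matching promoters and copies so that dosage cannot explain differences.
7. Stock the benchmark, with its other enzymes cytosolic, unless the combination makes more ester.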